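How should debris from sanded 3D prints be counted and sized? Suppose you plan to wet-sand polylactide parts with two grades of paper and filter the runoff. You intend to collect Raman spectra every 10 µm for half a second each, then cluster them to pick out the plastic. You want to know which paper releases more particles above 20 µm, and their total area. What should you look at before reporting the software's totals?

Look for visible particles that the map leaves unassigned, shrinks or splits. At these settings, mapping polylactide can cost you about half the count and much of the area, even with the whole field covered. On a sparse filter it can also take longer than visiting each particle. The shortfall is not the same in every lab, so diagnose it on your own debris.

To test for it, choose a few uncrowded fields for each grade of paper and work through these steps.

1. Hold the filter flat and take darkfield photographs. If particles touch, filter less runoff, because merged objects make the optical count low as well.

2. Confirm that the smallest target covers more than 50 pixels. A scale of 2 µm per pixel reaches down to round particles of about 16 µm.

3. Segment with an adaptive Gaussian threshold, once with a window above 49 pixels for coarse debris and once with a window above 9 for fine debris, scaling both to your resolution. Compared with a global Otsu threshold, this yields more real particles and more false detections.

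4. Adjust the settings until counts, areas and Feret diameters follow hand-marked images. Quote the areas as estimates.

5. Aim near each particle's centre and collect four 5-second accumulations at 3 mW, using a 532 nm laser and a 20× objective. Match the result against a library.

6. List particles without a match as unidentified. If most fail and the filter is dirty or crowded, prepare a cleaner, sparser one.

7. Lay the map over the photographs and compare its counts and outlines with those of the confirmed polylactide.

If you have no alternative to mapping, a tighter grid or longer exposure is worth trying, though it takes time and has to pass this test again. Accept the map's totals if the differences are too small to affect your comparison of the papers. If they are larger, use steps 1 to 6 for every filter.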